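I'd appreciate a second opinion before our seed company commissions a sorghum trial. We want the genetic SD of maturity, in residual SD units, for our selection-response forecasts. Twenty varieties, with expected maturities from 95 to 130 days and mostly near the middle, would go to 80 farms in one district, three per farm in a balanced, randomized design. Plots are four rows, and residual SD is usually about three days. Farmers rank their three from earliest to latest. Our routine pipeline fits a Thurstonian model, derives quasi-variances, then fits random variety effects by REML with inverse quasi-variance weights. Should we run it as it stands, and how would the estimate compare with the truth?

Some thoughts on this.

How large is the true ratio likely to be? The varieties span 35 days and cluster near the middle. I would guess a genetic SD of seven or eight days. That is about 2.5 residual SDs.

Is the field design a problem? I doubt it. Ranking within farms removes farm effects. One district limits interaction, and four rows limit neighbour effects.

What tells the model how far apart varieties are? It learns distance from how often their order flips. Each variety appears on only twelve farms and meets each rival about once. The SD of a plot difference is about 4.2 days. Varieties ten days apart will flip only about one time in a hundred. So the earliest variety may well come first every time, and the latest always last.

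What does the pipeline do then? Those varieties have no finite maximum likelihood estimate. The software will typically stop at some large value with an enormous quasi-variance. REML then gives them almost no weight. Yet they carry much of the genetic variance. Losing both ends could cut an SD of seven days to between four and five.

Could anything push the other way? Yes, sparse rankings tend to stretch the remaining estimates. That may offset part of the loss, but I would not count on cancellation. I am confident the estimate would be unreliable, and moderately confident it would be low.

Would a single-stage ranking model with random varieties fix it? It would keep the extremes finite. But their distances would rest heavily on the assumed distribution. Dates would measure those distances directly.

I would not run it as it stands. I expect it to understate the genetic SD, and so your selection response. Keep the layout, but record a maturity date for every plot. Then estimate both SDs from a mixed model with farm and variety effects.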